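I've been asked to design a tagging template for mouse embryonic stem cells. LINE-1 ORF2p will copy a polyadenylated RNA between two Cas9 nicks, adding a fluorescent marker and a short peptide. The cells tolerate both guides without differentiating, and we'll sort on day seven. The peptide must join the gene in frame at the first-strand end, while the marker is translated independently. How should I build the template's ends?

Loss of pluripotency is the obvious fear, but the cells tolerate these guides.

What bothers me is trusting a primer's match to set the starting point. A copying enzyme that is drawn elsewhere, and forgives mismatches, needn't respect that match. ORF2p favours poly(A) and apparently primes on the tail, adding unwanted bases at the first-strand junction. That is my reading frame, and I could collect bright cells with broken fusions.

In HEK293T cells, a 13 nt binding site can leave that junction only half clean while the other exceeds 95%. Sites near 30 nt bring it to roughly 80% at similar efficiency, whereas 50 nt costs insertions. The evidence is thin, and for mouse cells this is only a suspicion.

I'll start with 30 nt at both ends and a 13/17 nt version alongside. Sequencing each junction separately, and matching any extra bases against the whole RNA, should show whether the longer design helps here.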